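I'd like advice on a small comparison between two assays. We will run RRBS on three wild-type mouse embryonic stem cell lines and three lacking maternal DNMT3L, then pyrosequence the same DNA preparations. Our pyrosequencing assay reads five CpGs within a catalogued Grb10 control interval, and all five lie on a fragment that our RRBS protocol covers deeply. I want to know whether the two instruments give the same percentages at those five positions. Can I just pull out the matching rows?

Yes, the matching rows are all you need. Catalogue boundaries cause trouble in these cells when RRBS hits inside the intervals are used to judge a whole locus, because much of the loss at Grb10 lies between or beside them. Your question concerns five specified cytosines that both instruments read. Moving a boundary would change neither those positions nor their measurements.

1. Put the pyrosequencing positions on the same genome assembly and coordinate convention as the RRBS calls.
2. Extract the five CpGs from each of the six samples.
3. Calculate each RRBS percentage as methylated reads divided by total reads, multiplied by 100.
4. Pair it with the pyrosequencing percentage for the same site and DNA preparation.
5. Subtract the pyrosequencing value from the RRBS value, and plot that difference against the mean of the pair, marking each point by sample.

Present the thirty pairs in that plot, and report the mean difference and its spread for each of the five CpGs.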